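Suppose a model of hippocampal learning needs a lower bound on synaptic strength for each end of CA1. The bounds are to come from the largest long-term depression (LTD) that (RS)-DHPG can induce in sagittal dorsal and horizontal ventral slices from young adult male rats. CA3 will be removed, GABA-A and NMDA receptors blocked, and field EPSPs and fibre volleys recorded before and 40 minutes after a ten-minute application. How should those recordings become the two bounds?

Start with what the electrode records. Fibre volley amplitude reflects how many axons fire, and EPSP slope reflects the resulting synaptic current. Plotting slope against volley at one to ten times threshold therefore gives a gradient that measures synaptic strength, so:

LTD (%) = 100 × (1 − gradient after / gradient before).

That depression depends on both the tissue's capacity and its sensitivity to the drug. At concentration c, with maximum M and Hill slope h, we can write:

LTD(c) = M / [1 + (EC50 / c)^h].

The model's bound, as a fraction of starting strength, is 1 − M/100. A single reading can stand in for M only when c is well above the EC50. Here the EC50s are near 120 µM dorsally and 70 µM ventrally, so the customary 100 µM gives only about half of M. If the true bound were 0.4, that shortcut would put it near 0.7. It would also build a regional difference in sensitivity into the model as a difference in capacity.

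M must therefore come from a curve that reaches its plateau.

1. Assign separate slices to no drug, 10, 30, 100, 300 and 1,000 µM, adding 3 mM dorsally. Within each region, match slice position and cutting method across concentrations.
2. Dissolve DHPG freshly in saline, about 3.7 mg per 20 ml for 1 mM, and check the pH. A 10 mM aqueous stock would dilute the saline by 10%.
3. Because injury or off-target action could add depression at high concentrations, confirm that volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent LTD. If either control fails at 1 mM, drop to 300 µM and retest.
4. Calculate each slice's LTD, confirm that the two highest concentrations agree, and fit M, EC50 and h for each region.
5. Enter each region's 1 − M/100 as its lower bound.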